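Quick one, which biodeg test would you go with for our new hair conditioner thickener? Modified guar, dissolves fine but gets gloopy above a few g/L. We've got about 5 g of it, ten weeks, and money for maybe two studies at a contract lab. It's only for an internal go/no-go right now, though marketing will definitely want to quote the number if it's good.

I'd go with OECD 301F, the manometric respirometry test for ready biodegradability. It runs for 28 days at about 100 mg/L, far below where your guar thickens, and 5 g is plenty. It also measures actual breakdown through oxygen uptake. Zahn-Wellens follows dissolved carbon, so guar sticking to sludge can give a flattering number that marketing couldn't defend.

Book now, allowing roughly two weeks for setup and two for reporting, and ask for the following:

- Get elemental analysis and moisture content to calculate theoretical oxygen demand, with a nitrification correction if the product contains nitrogen.
- Include a toxicity control, especially if this is a cationic guar, which can inhibit the inoculum. If it is cationic, discuss dosing nearer 50 mg/L.
- Have the lab hydrate a stock at about 1 g/L overnight, sprinkling the powder into stirred water to avoid lumps.
- Agree on weekly readings and an option to extend towards 60 days, bearing in mind that a full extension would probably overrun your deadline.

The pass mark is 60% of theoretical oxygen demand within 28 days, normally reached within ten days of passing 10%. Ask the lab upfront whether that window applies to your polymer. Plain guar degrades readily, but heavier substitution slows it, so a pass isn't guaranteed.

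Hold the second study until you see the day 14 curve, which still leaves time to run it. If the toxicity control shows inhibition, use OECD 301B, which measures CO2 at a lower dose, around 25 to 45 mg/L. It is also the best substitute if the lab doesn't offer 301F. If degradation is just slow, spend the money on the extension, and if it plateaus low, test a less substituted grade.

Since marketing will want the result, pay for GLP on the first study if you can. A pass supports "readily biodegradable according to OECD 301F" for that ingredient alone, while a late pass doesn't, and neither covers the finished conditioner.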